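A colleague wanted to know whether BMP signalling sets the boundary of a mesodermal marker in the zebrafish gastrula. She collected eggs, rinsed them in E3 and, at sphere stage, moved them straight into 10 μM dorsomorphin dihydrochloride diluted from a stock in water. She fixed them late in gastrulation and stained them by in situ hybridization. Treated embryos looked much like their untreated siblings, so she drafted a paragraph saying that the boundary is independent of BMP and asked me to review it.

I would hold that conclusion, because the embryos were dosed inside their chorions. This treatment moderately dorsalizes dechorionated embryos, but its effect is reported to be much weaker in intact ones. Her marker may have stayed put simply because BMP was barely inhibited.

She should repeat the experiment with the chorions removed from both groups. At about 3 hours post fertilization, she should apply 0.5 mg/mL pronase until the first chorions collapse, wash three times in E3, and keep the embryos submerged on agarose. At sphere to dome, one group gets the same 10 μM dose and the other gets water. Raising the dose first would invite off-target effects.

Before interpreting her marker, she should confirm that ventral cyp26a1 is lost at 85% epiboly and that treated siblings are elongated at early somite stages.

The chorion effect rests on one laboratory's unquantified observation, and restricted drug access is only the likely explanation. Including intact siblings, with and without drug, would show how much it matters in her hands.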